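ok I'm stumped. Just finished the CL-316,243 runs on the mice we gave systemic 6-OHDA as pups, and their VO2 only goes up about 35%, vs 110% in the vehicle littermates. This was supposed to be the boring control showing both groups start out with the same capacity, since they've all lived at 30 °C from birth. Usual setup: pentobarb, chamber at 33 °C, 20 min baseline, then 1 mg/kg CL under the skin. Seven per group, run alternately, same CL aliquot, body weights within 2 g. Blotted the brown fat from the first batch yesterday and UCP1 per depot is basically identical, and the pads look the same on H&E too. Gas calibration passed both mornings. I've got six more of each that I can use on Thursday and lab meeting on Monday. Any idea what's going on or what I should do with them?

My best bet is that the sympathectomized mice can't support the response under pentobarbital. CL bypasses the nerves to brown fat, but the heart and lungs must still deliver much more oxygen. Anesthesia depresses both, and mice with body-wide sympathetic loss probably can't compensate, though that mechanism is unproven. Poor skin perfusion could also slow absorption. With warm rearing and matching UCP1 and histology, their capacity may well be intact.

Next would be a fuel or signaling defect, since the CL response depends heavily on white fat lipolysis as well as beta-3 signaling in brown fat. Less likely, they have normal UCP1 but reduced respiratory capacity. Before Thursday, plot the absolute VO2 traces. A higher baseline would shrink the percentage, a slow, continuing climb suggests delayed absorption, and an early rise that sags suggests circulatory trouble.

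I'd run all twelve awake, keeping the 33 °C chamber, dose and route the same. Habituate them to the chambers on Wednesday. On Thursday, let them settle for two to three hours, inject saline, and give CL once that handling response has passed. Record for three hours and compare absolute increases during quiet periods after the injection spike. Take tail blood for glycerol and fatty acids on Wednesday and straight after recording, so sampling doesn't spoil the traces.

If the gap closes, anesthesia is the likely culprit and you have your control. If any remains, take circulation out of the comparison by measuring respiration in freshly digested brown fat after a few days' washout, adding CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM) in turn. Normal rates point to a cause outside brown fat. If they're low, measure GDP-sensitive and maximal respiration in mitochondria. If the glycerol rise is weak, suspect delivery or lipolysis, and also test white fat explants with CL and forskolin. Normal responses to both point to delivery, a response to forskolin alone points to the receptor, and failure of both puts the defect downstream.

For Monday, blot your existing lysates for respiratory chain subunits and tyrosine hydroxylase, and show the awake and anesthetized traces side by side.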